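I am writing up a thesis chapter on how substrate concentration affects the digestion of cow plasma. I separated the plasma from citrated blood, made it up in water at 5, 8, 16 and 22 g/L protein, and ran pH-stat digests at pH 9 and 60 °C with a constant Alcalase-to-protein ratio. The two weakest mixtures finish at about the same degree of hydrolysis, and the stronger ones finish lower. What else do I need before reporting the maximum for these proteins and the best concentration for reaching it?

You need the same series with the small solutes removed. Agreement between your two weakest mixtures does not establish a maximum, as both could be low by about a third. Watering down plasma never reduces the salt or anticoagulant accompanying each unit of enzyme, which may be why such plateaus appear.

1. Keep back enough plasma to repeat the 5 and 22 g/L runs untreated.
2. Dialyse the remainder in the cold room through a roughly 14 kDa membrane. Replace the distilled water until it stays at about 1 µS/cm.
3. Determine protein in the recovered plasma, and recalculate every dilution and Alcalase addition.
4. Digest both preparations. For percentage hydrolysis, divide milliequivalents of base per gram of protein by (0.992 × 8.3) and multiply by 100.
5. Check any gap with a free amino group assay, in case the titration is responsible.

If the dialysed curve is higher and flat, report that level as attainable under your conditions, with no preferred concentration. That outcome is not established for every plasma, hence the paired runs. Avoid naming citrate as the cause unless adding it back restores the suppression.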